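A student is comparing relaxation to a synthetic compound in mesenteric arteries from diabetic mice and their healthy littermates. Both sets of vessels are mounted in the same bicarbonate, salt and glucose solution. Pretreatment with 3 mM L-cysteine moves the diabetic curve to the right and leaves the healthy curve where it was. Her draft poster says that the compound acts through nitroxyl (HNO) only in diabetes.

Repeat both groups with EDTA and a known HNO donor before making that claim.

**1. Why does the diabetic result not validate the healthy one?**

In chelator-free buffer, cysteine can inhibit the HNO donor Angeli's salt in diabetic rat mesenteric arteries yet fail in healthy ones, even at 3 mM and only minutes after addition. EDTA restores the inhibition. Her overlapping curves could therefore reflect a failed assay. The evidence comes from one donor in rats, so she must check it in mice.

**2. What should she run?**

She should keep about 26 µM EDTA in all buffer. Each group needs full curves to her compound and Angeli's salt, with and without a five-minute pretreatment with 3 mM cysteine.

**3. How should she read the new curves?**

A shift to the right or a reduced maximum is inhibition. If both agents are inhibited, HNO is supported but unproven, because cysteine also inhibits some sulfide donors. Inhibition of Angeli's salt alone argues against extracellular HNO. If neither is inhibited, the assay has failed in that group.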